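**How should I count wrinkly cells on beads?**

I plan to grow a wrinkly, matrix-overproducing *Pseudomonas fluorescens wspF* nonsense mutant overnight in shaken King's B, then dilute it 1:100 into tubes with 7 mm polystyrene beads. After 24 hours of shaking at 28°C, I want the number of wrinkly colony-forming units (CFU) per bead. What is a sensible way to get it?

**Best answer**

Your strain carries an expensive trait through two rounds of growth before you measure anything. Whenever that happens, individuals that shed the expense can multiply faster, and the final signal partly belongs to them. Virologists meet this with crippled self-copying RNAs, which can look healthy because normal sequence, probably arising by reversion, takes over within days.

Your expense is matrix, and the cells to watch for make smooth colonies. Count them as wrinkly and your estimate will be too high.

Even this short schedule can leave 20–40% of bead colonies smooth, probably through suppressor mutations, so attachment is no guarantee of purity. That would inflate your answer about 1.25- to 1.7-fold. The range rests on one allele, so measure your own.

Start at least three cultures from separate wrinkly colonies. Disperse the clumps and plate each inoculum. At harvest, vortex the bead, check dispersal and plate dilutions. On both sets of plates, count smooth and wrinkly colonies separately, using ancestral colonies of the same age for reference. Wrinkly CFU per bead is wrinkly colonies × dilution factor × recovery volume / plated volume. Report it with total CFU and both smooth fractions.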